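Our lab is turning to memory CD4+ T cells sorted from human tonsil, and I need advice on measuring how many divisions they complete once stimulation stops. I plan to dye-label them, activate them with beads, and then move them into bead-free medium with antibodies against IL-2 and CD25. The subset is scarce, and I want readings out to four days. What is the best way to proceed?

First, pilot your blockers with and without 31.6 U/mL IL-2, using 5 µg/mL MQ1-17H12 and 1 µg/mL basiliximab. In human naïve cells strongly activated for 42 hours, blockade costs survival, and this supplement saves cells without detectably extending division. For memory cells, both the loss and the rescue need checking. Take daily absolute live counts and divide generation i by 2^i to obtain C_i. Compare survival, ΣC_i, and mean divisions, Σ(i × C_i)/ΣC_i. If division increases, try less IL-2 first. If survival improves and the means match, adopt the supplement.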